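When calling SNPs among closely related bacteria from nanopore reads, Clair3's `--haploid_precise` is a natural choice. Yet it can silently discard SNPs that pass quality, depth and allele-frequency filters. This happens in *Klebsiella pneumoniae* ST323 with R10.4.1 Dorado super-accuracy reads, Clair3 v1.0.10 and the r1041_e82_400bps_sup_v430 model, at sites that Illumina, nanopore assemblies and the BCFtools-based caller PACU all detect.

The variants are in the reads, but Clair3 labels them heterozygous and the option removes them. Why it assigns that label isn't established. Read quality or indel misalignment may contribute, or the reads may carry a mixed signal. Recounting only Clair3's own sites cannot recover a SNP dropped in every carrier. Admitting all heterozygous calls adds more errors than it fixes, though this is less certain.

The loss does not appear in every lineage, and Clair3 gives nearly the same distances as other methods in *Enterobacter cloacae* ST93 and ST190. Don't assume that other versions, models, taxa, low depths or mixed cultures are safe.

Mapping keeps nearly all Illumina-defined *K. pneumoniae* and *E. cloacae* transmission pairs, whereas SKA2 on assemblies can add hundreds of false sites. However, Snippy on Medaka-polished Flye assemblies can match Illumina better than mapping in *Francisella*, *Brucella* and *Bacillus anthracis*, although it can wrongly group *B. anthracis* isolates, and Snippy-based Illumina references may favour it. In *Francisella*, both Clair3 and PACU can make roughly 100 false calls per strain and split clusters that assemblies preserve.

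1. Default to read mapping at about 100× depth, but validate mapping and assembly calls against Illumina on your organism. Keep repeats where long reads map uniquely, because they recover SNPs there that short reads miss.
2. Running Clair3 with `--haploid_precise --no_phasing_for_fa` is a workable start, as is relaxing Illumina-style cutoffs of quality 30 and allele frequency 0.9 to suit each caller. A frequency cutoff near 0.66 can work.
3. On a few alignments, run PACU or BCFtools, and run Clair3 with and without `--haploid_precise`. List sites that the second caller passes but Clair3 labels heterozygous, and inspect their depth, mapping quality and base counts by strand.
4. If SNPs are being lost, the first thing to try is pooling candidate sites from both callers and all isolates, then recounting bases in every isolate. Restore variants that dominate both strands at normal depth with unique mapping. Assign N to ambiguous calls, or confirm them with Illumina or Sanger sequencing.
5. Cross-check borderline clusters using polished assemblies, because neither approach always wins.

Before treating a site missing from Clair3's output as reference, check it with a second caller.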